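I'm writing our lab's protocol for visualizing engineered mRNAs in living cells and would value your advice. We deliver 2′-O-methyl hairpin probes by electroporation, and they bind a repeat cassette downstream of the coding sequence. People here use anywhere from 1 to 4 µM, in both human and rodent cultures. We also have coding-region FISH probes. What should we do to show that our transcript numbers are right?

Most people choose a bright dose and confirm it by FISH, but both labels would agree even if loading had raised expression. At your concentrations, it can, for both RNA and protein, depending on the line.

Require two checks per line. Establish where recovery of FISH spots stops improving between 0.05 and 5 µM. Then measure message by quantitative RT-PCR and protein by cytometry, at readout and 24 hours, versus mock-electroporated cultures. Specify the least probe that reaches full recovery for that line without shifting either. Treat 0.4-0.8 µM as a provisional starting range.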